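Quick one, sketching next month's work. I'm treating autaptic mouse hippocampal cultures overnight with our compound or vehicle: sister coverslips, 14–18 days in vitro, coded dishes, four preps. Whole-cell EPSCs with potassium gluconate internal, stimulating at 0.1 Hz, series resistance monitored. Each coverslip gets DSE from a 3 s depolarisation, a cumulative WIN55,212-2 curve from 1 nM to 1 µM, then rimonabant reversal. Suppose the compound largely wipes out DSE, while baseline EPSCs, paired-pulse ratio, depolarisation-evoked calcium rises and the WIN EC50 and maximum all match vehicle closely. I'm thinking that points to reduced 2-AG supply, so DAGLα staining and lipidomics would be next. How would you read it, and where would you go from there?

For DSE to appear, calcium must enter, DAGLα must make 2-AG, and that 2-AG must survive long enough to activate presynaptic CB1. Matching calcium rises argue against a failed trigger, while matching EPSCs and paired-pulse ratios make altered basal release or occlusion by cannabinoid tone unlikely. Dialysis during whole-cell recording could erode DSE, but vehicle cells experience that too, and DSE is measured before the slowly washing WIN arrives.

Could overnight treatment have desensitised CB1, with spare receptors hiding the loss? I would expect that to shift the WIN curve rightwards even if the maximum held, so your full curve argues against a general loss of receptor function.

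What bothers me is that the terminal encounters two different agonists. During DSE it sees a brief pulse of 2-AG, whereas your test gives it minutes of a synthetic ligand with different receptor contacts. Allosteric effects at CB1 can depend strongly on the agonist, so the compound, or a change it induces, could blunt 2-AG signalling while sparing WIN, though results on such sparing differ between labs. WIN also escapes the enzymes that clear 2-AG, so faster removal by MAGL or COX-2 could give the same pattern with normal synthesis. Staining and lipidomics would not settle this, since DAGLα abundance is not activity, and bulk 2-AG poorly represents a seconds-long synaptic pulse.

I am fairly confident that you would have preserved WIN signalling, but calling it reduced supply risks pursuing the wrong side of the synapse. I would add one experiment first: a concentration-response curve to freshly diluted 2-AG, including submaximal doses, in treated and vehicle sister cultures that have not seen WIN or rimonabant. If the curves match while DSE is lost, reduced supply becomes the likely reading and your follow-up makes sense. If the treated curve is weaker, I would pursue agonist-specific CB1 modulation or faster clearance instead.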